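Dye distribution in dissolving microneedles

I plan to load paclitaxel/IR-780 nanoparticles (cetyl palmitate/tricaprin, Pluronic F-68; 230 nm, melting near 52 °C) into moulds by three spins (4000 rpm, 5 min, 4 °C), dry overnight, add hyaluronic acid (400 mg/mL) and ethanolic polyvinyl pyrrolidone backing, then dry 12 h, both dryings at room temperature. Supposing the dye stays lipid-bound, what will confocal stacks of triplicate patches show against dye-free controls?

The dye's position depends on where the lipid is left. Particles of 230 nm with a density close to water will barely sediment or cream in these short spins, but the spins do drive suspension into the cavities. Overnight evaporation then deposits the particles there, towards the tips.

Clumping or fusion during drying is possible. However, the lipid stays roughly 30 °C below its melting point, and Pluronic provides steric protection, so wholesale coalescence is unlikely. Modest aggregation would only make the signal grainier, and it would take clumps large enough to block the cavities to change the overall pattern. The later layers could also redistribute the deposit, but hyaluronic acid at 400 mg/mL is so viscous that particles should diffuse very little before it sets.

The stacks should therefore show IR-780 fluorescence in the needles, concentrated towards the tips, with little in the backing and only background in dye-free controls, given suitable far-red or near-infrared excitation and detection. The pattern should be similar across the three patches. It will locate the lipid-bound dye, while confirming that the particles are still 230 nm would require sizing them from a redissolved patch.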